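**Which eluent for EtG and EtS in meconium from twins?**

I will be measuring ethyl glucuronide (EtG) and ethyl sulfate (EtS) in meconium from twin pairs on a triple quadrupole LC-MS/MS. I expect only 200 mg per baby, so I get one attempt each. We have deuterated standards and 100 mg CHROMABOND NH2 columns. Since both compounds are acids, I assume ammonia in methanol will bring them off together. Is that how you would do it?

It brings them off, but with meconium you also get big interferences. Collect them separately, with fresh reagents.

Homogenize the sample and internal standards in 0.5 mL methanol. Every solvent portion below is 1 mL unless stated. Extract with hexane, spin, and keep that layer. Mix acetonitrile into what's left and spin again. Run hexane, the hexane extract and dichloromethane through the column, followed by methanol and 1% aqueous formic acid. Load the polar supernatant, wash with methanol, and pull vacuum for 3 minutes.

Now comes the important part. Collect EtS using 5 parts 25% ammonium hydroxide to 95 parts acetonitrile. At the bench, EtG and the impurities are found to stay on. Wash the impurities out with 1% formic acid in methanol, then plain methanol, and dry for 3 minutes. Switch vials and collect EtG with 3% formic acid in methanol.

Blow the vials down separately under nitrogen at 50 °C, and pool the residues in 100 µL of 0.1% aqueous formic acid. Some matrix effect can persist, so run your twins against a curve made in blank meconium.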